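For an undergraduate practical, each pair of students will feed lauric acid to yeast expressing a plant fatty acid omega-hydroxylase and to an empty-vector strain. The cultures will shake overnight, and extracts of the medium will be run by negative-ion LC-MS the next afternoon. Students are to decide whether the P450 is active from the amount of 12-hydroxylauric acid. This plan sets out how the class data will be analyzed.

Omega-hydroxylation creates a primary alcohol, and this one will spend a night in a living culture. With pinoxaden and grass CYP81s, a day in yeast gives the carboxylic acid and no detectable alcohol in the medium. A fatty acid hydroxylase may or may not behave that way, but if it does, students following one peak would misjudge a working enzyme.

The analysis will therefore cover three [M-H]- ions: 215.165 for 12-hydroxylauric acid, 213.150 for the aldehyde and, as the most important addition, 229.145 for dodecanedioic acid. Before term, the demonstrator will sample both strains at about 3 and 24 hours to learn what our system makes. Students will compare each peak with its empty-vector counterpart and check the diacid against a purchased standard.

If the cultures show no product, staff will repeat the search in microsomes at the same substrate concentration, since either assay can miss activity that the other finds. The marking scheme will accept P450-dependent alcohol or diacid as evidence of activity, including diacid alone.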